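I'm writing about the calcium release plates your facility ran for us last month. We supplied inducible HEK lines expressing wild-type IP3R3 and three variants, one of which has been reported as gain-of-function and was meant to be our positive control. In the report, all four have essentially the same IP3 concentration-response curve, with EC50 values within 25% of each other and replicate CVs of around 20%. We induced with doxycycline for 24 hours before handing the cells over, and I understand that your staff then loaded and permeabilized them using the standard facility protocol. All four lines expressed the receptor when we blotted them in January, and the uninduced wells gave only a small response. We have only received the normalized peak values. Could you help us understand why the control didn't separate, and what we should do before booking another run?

The likeliest explanation is that the assay conditions masked the gain of function, although normalized peaks alone can't establish that. With replicate CVs around 20%, a 25% spread in EC50 may well be noise. Because the positive control didn't separate, please don't conclude that the other variants behave like wild type.

I would suspect expression first. A 24-hour induction can produce enough receptor that store emptying limits the response, compressing differences between lines. January's blot also doesn't show that levels were matched on the day. The small uninduced response supports successful induction, but not equal expression. Next comes the buffer, since strongly activating calcium and ATP concentrations can hide increased sensitivity. Finally, a leaky variant can partly empty its stores beforehand, which normalizing each curve to its own maximum would conceal.

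Before booking, ask us for the raw traces, plate maps, normalization method and exact protocol, including free calcium, ATP, magnesium, temperature and read interval. Lower loading before IP3 addition in the control would suggest leak, while responses that peak within one or two reads would mean rate differences were missed. Where the traces allow, compare initial rates and absolute amplitudes. Also check the original report, because a variant described through basal leak or intact-cell signals may never have shown a lower EC50.

In your lab, titrate doxycycline in wild type and the control, for example at 0, 1, 10, 100 and 1,000 ng/mL, and blot for low, matched expression. Confirm the variant by sequencing those same cultures. Then book one pilot plate with just these two lines, at low and full induction and about 50 and 200 nM free calcium, including ionomycin wells to measure store content. Save a cell pellet that day for blotting.

If they separate, run all four under those conditions on three independent days. If they don't, reproduce the published assay or use low agonist doses in intact cells before paying for another full run. If the control separates only in intact cells, calculate the buffer's free ATP, allowing for magnesium, since saturating levels can hide weakened calcium inhibition in IP3R1. That may not hold for IP3R3, but you can check by loading stores as usual, then comparing release with free ATP near the EC50 you measure for IP3R3.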